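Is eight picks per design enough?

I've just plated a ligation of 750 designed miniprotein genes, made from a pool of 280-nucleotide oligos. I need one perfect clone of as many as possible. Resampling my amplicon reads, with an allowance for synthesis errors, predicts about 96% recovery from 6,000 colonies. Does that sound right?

Best answer: That is a best case. Cloning can severely skew balanced, equal-length pools. Allow for recovering only half until you check, though evidence for that figure is limited.

Scrape representative plates carrying far more than 6,000 colonies, save others for picking, and sequence the plasmids with minimal amplification. Forecast N picks by averaging 1 − (1 − u·p·q)^N over all designs. Here p is frequency in the scrape (zero if unseen), while u and q are the pure, readable and sequence-perfect fractions from pilot clones. If recovery plateaus early, remake the missing designs, because extra picking rarely finds them.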